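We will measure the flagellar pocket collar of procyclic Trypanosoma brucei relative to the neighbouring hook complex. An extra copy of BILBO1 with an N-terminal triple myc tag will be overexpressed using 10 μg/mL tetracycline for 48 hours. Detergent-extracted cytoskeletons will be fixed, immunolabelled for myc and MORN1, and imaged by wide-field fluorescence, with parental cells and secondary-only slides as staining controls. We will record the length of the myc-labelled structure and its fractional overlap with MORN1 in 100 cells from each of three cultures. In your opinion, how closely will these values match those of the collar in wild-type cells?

The main difficulty is that BILBO1 is the collar's structural scaffold, so its abundance can change the object you are measuring. It forms antiparallel dimers through its coiled coil, and these join into filaments through the C-terminal leucine zipper, without needing other trypanosome proteins. An N-terminal tag leaves that assembly machinery available. Excess protein can therefore extend the collar or form fibres beyond it.

The native collar is only around a micrometre across, so even a few hundred extra nanometres would matter. Your tetracycline dose should give full induction, and 48 hours allows roughly four normal generations of accumulation. Substantial distortion is likely, possibly with impaired growth and abnormal pocket organisation. Detergent extraction will remove soluble excess but retain the polymers. Neither control would expose this, because parental cells have no myc signal and secondary-only slides test only background staining.

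Wide-field blur, roughly 250 nm, will also inflate overlap between these adjacent structures. That would affect wild-type measurements too, however, so it is the lesser problem for your comparison.

I would expect a poor match, with myc-labelled structures longer and more variable than the native collar, often extending beyond its normal position. The MORN1 overlap will also be unrepresentative, rising if polymer follows the hook and falling as a fraction of myc signal if it extends past it. For wild-type values, stain parental cytoskeletons with anti-BILBO1 or tag the endogenous locus. If you must use this line, use brief, low-dose induction and check its dimensions against parental cells with anti-BILBO1, comparing the same cell-cycle stage.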